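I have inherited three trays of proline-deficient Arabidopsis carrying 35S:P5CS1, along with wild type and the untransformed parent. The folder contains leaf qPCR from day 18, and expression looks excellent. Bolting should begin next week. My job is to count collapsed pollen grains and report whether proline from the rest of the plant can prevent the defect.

A quick verdict of "no rescue" could describe flowers that never had extra proline. This construct can shut down around flowering, whatever the leaves showed, and culling affected lines might empty my trays. Mild salt can bring floral proline back with no evident extra pollen damage. From first flowering onward, I'll give half of each genotype 100 mM NaCl twice a week, reducing it if wild-type pollen suffers. Support for this is narrow, so I'll assay inflorescences before counting. Salted transgenics must be well above the salted parent and near unsalted wild type.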